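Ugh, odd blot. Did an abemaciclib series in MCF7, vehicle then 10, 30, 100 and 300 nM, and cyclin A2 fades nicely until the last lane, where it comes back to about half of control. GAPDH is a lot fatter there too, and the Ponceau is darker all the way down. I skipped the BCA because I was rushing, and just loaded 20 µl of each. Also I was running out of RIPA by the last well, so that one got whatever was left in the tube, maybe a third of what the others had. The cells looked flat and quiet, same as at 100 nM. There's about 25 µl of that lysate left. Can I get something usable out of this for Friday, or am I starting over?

You can very likely rescue this by Friday with one more gel. That last well was lysed in about a third of the volume, so 20 µl carried up to three times as much protein, which fits the fat GAPDH and darker Ponceau. Half the control signal at triple the load would be about a sixth of control, so the rebound is probably just loading.

1. Run a BCA on all five lysates. Dilute 3 µl of the 300 nM sample 1:10, which gives you enough for duplicates in a 10 µl microplate assay, and match the buffer in your standards. If the samples already contain reducing sample buffer, ordinary BCA won't work, so estimate relative loading from the Ponceau lane totals instead.

2. Bring everything to the same concentration with lysis buffer, or 1x sample buffer if already boiled, and load 15 to 20 µg per lane. Expect to need roughly 7 µl of the last sample to match 20 µl of the others, leaving enough for a second attempt.

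3. Add a half load of the 300 nM sample, plus half and quarter loads of vehicle if you have enough. Those bracket any loading error and show whether the signal is linear.

4. Image the Ponceau before blocking and normalise to that, since GAPDH saturates easily. Running the gel by Wednesday leaves room for an overnight primary and a spare day.

If the other lysates are gone or time runs out, normalise the existing blot to its Ponceau, using an unsaturated cyclin A2 exposure. That's fine for a lab meeting if you flag the overloaded lane, or you can simply show vehicle through 100 nM. I'd use the rerun for anything more formal.

I'd only start over if cyclin A2 stays high at equal loading, and then I'd remake the 300 nM dilution first. Seeding a spare plate today is cheap insurance.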